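A cardiac physiologist would naturally assume that a blot for the nerve marker PGP9.5 measures nerves. Yet I read that in mouse heart the muscle cells make most of this protein, and make more after infarction. The band can therefore strengthen while nerves disappear.

What I take from this is that a marker's reputation tells me little about cells nobody has checked.

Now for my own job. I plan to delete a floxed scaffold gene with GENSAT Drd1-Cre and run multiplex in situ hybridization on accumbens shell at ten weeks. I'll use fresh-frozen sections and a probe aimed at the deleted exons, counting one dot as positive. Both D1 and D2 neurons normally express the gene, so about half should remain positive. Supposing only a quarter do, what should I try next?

Before adjusting the hybridization, I should question that "half". It trusts one promoter to act in one population, and a marker with a wider reach draws bystanders into the result. My D2 neurons could be the overlooked heart muscle, although here they would be losing signal. I might blame the staining for a real loss, then credit any phenotype to D1 cells alone.

This driver can indeed remove a floxed gene's mRNA from most shell D2 neurons, perhaps through Cre expression during development. The evidence covers just one gene, so I must test mine. I'll process conditional, Cre-negative and germline-null sections together, co-label Drd1 and Drd2, set thresholds on the two reference genotypes, and score blind. I need the null because a probe like mine can score about a fifth of its cells positive, which would explain most of my quarter. For each cell type I'll calculate retention as (conditional − null)/(Cre-negative − null), and call the deletion selective only if D1 is near zero and D2 near 100%.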